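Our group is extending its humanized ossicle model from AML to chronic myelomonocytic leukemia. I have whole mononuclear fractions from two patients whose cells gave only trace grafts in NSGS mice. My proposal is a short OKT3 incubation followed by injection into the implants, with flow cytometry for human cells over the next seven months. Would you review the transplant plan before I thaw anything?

I would move the injection to the tail vein. Your fractions still contain T cells, and in poorly engrafting AML, OKT3 alone may not restrain them after delivery into an implant or bone. The mice can develop graft-versus-host disease while the malignant cells are still scarce. Intravenous AML reaches ossicles roughly as effectively, with no irradiation needed.

Once the implants have had 4–8 weeks, mix the cells with 1 µg OKT3 per million for 15–30 minutes. Inject 0.4–1.0 million per animal unwashed, including some implant-free controls. Track weight, and test blood monthly for human CD45 with CD33, CD34, CD14 and CD3. Tally myeloid cells and T cells separately, and step up welfare checks if T cells reach 1%. Around week 30, or at humane endpoints, assay each implant and verify patient mutations.

Even for AML, the data are scant and laboratories report differing outcomes, so pilot T-cell control and homing with your disease. If homing proves poor, physically deplete T cells before injecting locally.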